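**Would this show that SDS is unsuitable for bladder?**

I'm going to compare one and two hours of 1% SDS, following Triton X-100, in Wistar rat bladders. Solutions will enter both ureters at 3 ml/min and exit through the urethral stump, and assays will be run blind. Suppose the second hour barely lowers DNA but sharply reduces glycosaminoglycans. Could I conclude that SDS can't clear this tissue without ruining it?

**Best answer**

Both your groups share something the comparison can't see: the wash is driven into an expandable cavity that it can't easily leave. Under those conditions, released material probably hangs around and sticks again, while pressure probably weakens the surrounding structure. Extra washing time can then add damage without adding much cleaning.

Here the cavity is the lumen and the bottleneck is the stump. The result you describe is just what filled rat bladders give, so it would support a claim about SDS in a distended organ and nothing wider. You'd be rejecting a detergent that works well under free drainage, where two hours leaves roughly half the DNA that one hour does, with collagen and glycosaminoglycans still near native.

To judge the detergent fairly, cut the apex off every bladder in both groups, so that fluid crosses the lumen and escapes without backpressure. Stay at 3 ml/min, and treat any bulging or standing fluid as a sign that the outlet needs clearing or enlarging. Include native tissue, and add DAPI and wall thickness to your measurements. Then pick the shortest SDS exposure that removes the nuclei from those open bladders.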